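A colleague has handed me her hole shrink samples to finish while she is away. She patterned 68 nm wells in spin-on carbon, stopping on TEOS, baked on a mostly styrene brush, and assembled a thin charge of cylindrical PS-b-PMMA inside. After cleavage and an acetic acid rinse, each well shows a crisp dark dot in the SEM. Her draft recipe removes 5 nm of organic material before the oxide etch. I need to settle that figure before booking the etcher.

Five nanometers covers roughly the brush, and dark dots do not tell me where the holes end. Her brush could have made the carbon prefer PS while leaving the TEOS preferring PMMA. In that combination, the floor takes a PMMA layer for itself, and the PS tethered to it separates the cylinder from the bottom. I could be facing tens of nanometers of polymer that acetic acid leaves untouched.

To check, I'll anneal lamellar PS-b-PMMA, 1.25 periods thick, on brushed and bare pieces of both materials. With PS at the free surface, islands signal PS wetting and holes signal PMMA wetting. Bare oxide gives me a PMMA-wetting comparison in case heat changes the top surface's preference.

The replacement for her figure has to come from a TEM cross section, since I have no dependable thickness for these wells. I'll divide it by the in-hole rate of our directional oxygen plasma, add overetch, and check the mask budget. Then I'll etch the oxide on one piece, strip it, and measure the holes before committing the rest.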